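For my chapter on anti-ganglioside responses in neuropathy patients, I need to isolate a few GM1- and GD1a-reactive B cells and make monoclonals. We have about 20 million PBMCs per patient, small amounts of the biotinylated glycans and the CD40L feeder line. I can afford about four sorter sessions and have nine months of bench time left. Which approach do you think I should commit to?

I'd commit to bait sorting followed by single-cell feeder culture, so you only clone confirmed binders. Glycan baits catch many false positives.

1. Spend one session on healthy cells, titrating two-colour streptavidin tetramers against a biotin-linker decoy. GD1a's terminal α2,3 sialic acid might bind Siglec receptors, which the decoy won't reveal, so test whether pre-blocking with 10 µg/mL anti-Siglec-9 lowers background.
2. Use two on your highest-titre patients. Index sort decoy-negative double positives generously, including IgM memory cells, onto irradiated feeders with IL-21 (50 ng/mL) and IL-2. Keep the fourth spare.
3. At about day 14, freeze the cells in lysis buffer and screen supernatants for IgG and IgM against whole gangliosides.
4. Clone the hits by month five. IgM binders may lose activity when expressed as IgG, so retain their isotype initially.

If staining is unconvincing, culture memory cells at a few hundred per well, screen, then bait sort the positive wells.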